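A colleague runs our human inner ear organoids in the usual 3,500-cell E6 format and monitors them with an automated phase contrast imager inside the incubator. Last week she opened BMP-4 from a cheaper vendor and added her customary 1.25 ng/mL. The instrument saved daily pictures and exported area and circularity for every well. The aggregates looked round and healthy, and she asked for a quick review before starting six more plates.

Those exports come from tracing each aggregate's outline, which tracks BMP-4 response inconsistently. She needs the outer epithelium's thickness. Doses generally transfer between healthy lines, but switching vendors reportedly shifts them up to sixteenfold. Before expanding, she should run zero plus twofold steps from 0.625 to 20 ng/mL, measuring three spots on about ten aggregates per dose on day 3. She should keep the dose averaging closest to 36 µm (SD about 6 µm). Other labs report mixed results, so she should also stain for otic vesicles around day 21.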